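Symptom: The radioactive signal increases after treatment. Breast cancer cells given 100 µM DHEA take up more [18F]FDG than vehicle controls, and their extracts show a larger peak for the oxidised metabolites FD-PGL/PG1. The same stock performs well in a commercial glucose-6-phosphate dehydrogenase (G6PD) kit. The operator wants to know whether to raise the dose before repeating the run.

Likely explanation: The drug may be working. The kit uses glucose-6-phosphate, which cannot tell you which way FDG metabolism will move. DHEA can double or triple uptake and enlarge this peak, possibly through substrate-dependent effects, greater supply or slower product removal. The increase demonstrates neither underdosing nor faster native glucose flux.

Action: Keep the dose, and run these checks.

1. Set up four lysate reactions: glucose-6-phosphate or FDG-6-phosphate at 30 mM, each with DHEA or vehicle. Supply 0.6 mM NADP+ and monitor 340 nm. The fluorinated substrate may react detectably only with DHEA.
2. Repeat the cell experiment alongside G6PDi-1, labelling for one hour at 1 g/L glucose. It may raise the peak too. If FDG-1-phosphate also climbs, suspect a broader metabolic shift.
3. Even if the drugs agree, deplete G6PD and hexose-6-phosphate dehydrogenase (H6PD) individually. Immunoblot both after about 72 hours, then label. A smaller peak after G6PD depletion, with little change after H6PD depletion, implicates G6PD despite the drug response.

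Caution: Data are sparse and inconsistent between laboratories, so confirm the pattern for your drug and cells.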